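In the mouse colon sits a macrophage that displays dendritic cell markers and lacks the usual macrophage marker, CD64. Sort by the standard rule and it lands among your dendritic cells, swelling their numbers and lending them its own behaviour.

Now take rat fat cells being reprogrammed to make myelin. Several accepted markers of myelin-forming cells are already present before you begin, so staining exaggerates your success. In both cases, a label seemed exclusive because the original survey never included these cells.

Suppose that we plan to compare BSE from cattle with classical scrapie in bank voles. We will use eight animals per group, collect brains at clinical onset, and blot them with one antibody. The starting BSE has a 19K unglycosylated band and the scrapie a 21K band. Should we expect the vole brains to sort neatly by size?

We have moved a sorting rule into another species, and there its categories may overlap. The vole is our colon or our fat cell, and 21K is the supposedly private label. Any BSE that displayed it would be credited to scrapie.

The analogy can't tell us whether that happens. We do know that reference goat BSE gives 21K in roughly half of positive voles, on thin evidence, so suspect it for cattle material too. Even two mouse lines with identical PrP can differ, possibly through expression or background.

So blot every brain separately, and let the known BSE group show you its range. To identify an unknown, test one homogenate in ovine ARQ, ovine VRQ and bovine PrP mice, with references. Combine fraction positive with speed of disease. Goat BSE is least efficient in VRQ mice; confirm that with your cattle reference, then require profile and blots to agree.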